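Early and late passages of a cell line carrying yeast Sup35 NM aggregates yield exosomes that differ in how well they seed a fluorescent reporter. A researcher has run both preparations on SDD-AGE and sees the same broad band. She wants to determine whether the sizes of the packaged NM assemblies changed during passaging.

That band arises after SDS has dismantled sensitive assemblies and agarose has blurred the small survivors. Distinct oligomer populations can therefore look identical. Covalent links withstand SDS, so introduce them first: expose intact exosomes, at equal NM in PBS, to 0.005% glutaraldehyde for 15 minutes at 37°C. Quench with Tris, perform SDS-PAGE, and blot. Bands at n times the monomer mass suggest n linked subunits, allowing comparison between passages.

Tightly packed monomers might link too. Hence, include exosomes containing only soluble NM, which can produce a background smear absent from their cross-linked lysate.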